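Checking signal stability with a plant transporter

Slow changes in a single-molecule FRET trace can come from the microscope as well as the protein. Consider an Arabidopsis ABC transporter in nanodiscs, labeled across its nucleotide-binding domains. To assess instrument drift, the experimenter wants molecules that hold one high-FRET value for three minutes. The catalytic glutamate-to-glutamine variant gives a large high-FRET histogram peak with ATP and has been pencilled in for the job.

A large peak establishes that closure is common, but says nothing about its duration. A molecule alternating between 40 seconds closed and 10 seconds open is closed 80% of the time, yet only about 1% of its closures last three minutes. Blocking hydrolysis need not help, because closure can simply reverse. Depending on the transporter, the variant may stay shut for many minutes or no longer than wild type.

Prepare three samples with 5 mM Mg-ATP and saturating substrate: the variant, wild type plus 1 mM orthovanadate, and wild type alone. Wait for the high-FRET fractions to plateau and note each, since vanadate leaves some transporters largely open. With ligands still present, record for several minutes under weak illumination. Report and set aside molecules that never close.

Determine the bleaching rate from permanent signal losses, then subtract it from the reciprocal of the mean observed closed dwell to obtain 1/τ_closed. A usable standard must clearly outlast untreated wild type, and needs τ_closed above about 260 seconds for half its closures to span three minutes.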